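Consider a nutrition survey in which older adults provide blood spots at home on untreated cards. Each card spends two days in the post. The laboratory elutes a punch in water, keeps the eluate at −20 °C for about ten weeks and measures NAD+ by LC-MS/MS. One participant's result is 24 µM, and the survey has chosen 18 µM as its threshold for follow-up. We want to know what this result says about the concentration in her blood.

Start with her true concentration, C, and follow the sample.

On the card, a fraction R survives. After two days at room temperature, expect roughly 0.6. Extraction then recovers a fraction E, counting only losses that the internal standard does not correct. The fresh eluate therefore represents C × R × E. If the process ended here, the reading would be a lower bound.

Freezer storage contributes another factor, F, so the measurement is

M ≈ C × R × E × F.

In water, F can be around 1.5 to 2.7, even at −20 °C. Enzymes probably outlast drying and convert related metabolites into NAD+. The instrument cannot distinguish this new NAD+ from the original.

Rearranging gives C ≈ M / (R × E × F). Suppose, for illustration, that R × E is 0.6. With F = 1.5, her concentration is about 27 µM. With F = 2.7, it is about 15 µM. These fall on opposite sides of the threshold, so her result cannot exclude deficiency. No single divisor will work, and nothing added now will undo F. She needs a new sample, or a spare spot kept under validated conditions.

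The procedure follows from controlling each factor.

1. Hold F near 1, since it can hide a low value. Elute in water with labelled internal standard and measure at once, or add two volumes of acetonitrile before storage, giving 2 / (1 + 2) = 67%. Guanidinium-coated cards also prevent the rise.
2. Keep R high by refrigerating those coated cards and extracting early. Even they lose about a fifth in a refrigerated month.
3. Measure card and extract stability separately as 100 × stored / initial concentration, with limits such as 85–115%. Use actual holding times and several donors, including low ones, because F is not established for deficient blood, other durations or −80 °C.
4. Test the whole product, R × E × F, against paired blood extracted immediately, especially near 18 µM.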